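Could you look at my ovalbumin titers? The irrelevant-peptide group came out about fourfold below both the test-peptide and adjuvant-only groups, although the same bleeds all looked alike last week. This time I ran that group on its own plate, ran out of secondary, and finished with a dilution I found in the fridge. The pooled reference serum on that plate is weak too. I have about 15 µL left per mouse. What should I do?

The old secondary dilution is almost certainly the culprit. Your reference serum dropped on the same plate, and these bleeds matched last week, so there is no reason to think the mice differ. Dilute conjugate loses activity in the fridge, and that tube could also have been the wrong concentration or contained azide, which inhibits HRP. Less likely, that plate was coated poorly or developed for less time.

I would set aside that plate's results and repeat the comparison once:

- Make enough fresh secondary from stock for the whole run, plus about 20% extra. If you need a new vial or lot, check it with the reference serum before using any mouse samples.
- Dilute 2 µL of each serum into 198 µL of diluent. That gives enough 1:100 to start duplicate series at 1:500 or higher, and leaves about 13 µL. Use last week's titers to choose the range.
- Spread all three groups across the plates, with a reference dilution series and blanks on each. Use one batch of coating solution and the same development time throughout.
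- Accept each plate only if its reference titer is within about twofold of the usual value.

If you still have the fridge tube, you can confirm the cause by running the reference with old and fresh secondary side by side. If only the old one is weak, you have your answer. If both are weak, try fresh substrate, fresh ovalbumin coating and another reference aliquot. If both look normal, it was probably a one-off problem with that plate.

I wouldn't rescue the numbers by scaling to the reference, particularly if only some wells got the old secondary. If you can't repeat the assay, use last week's results, provided their controls passed, and record why you excluded this plate. Keep the 1:100 dilutions at 4 °C for a few days so another run costs no more serum.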